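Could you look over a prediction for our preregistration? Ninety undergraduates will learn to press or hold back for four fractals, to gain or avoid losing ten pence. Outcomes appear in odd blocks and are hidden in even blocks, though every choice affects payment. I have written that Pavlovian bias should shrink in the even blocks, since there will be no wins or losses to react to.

Predict an increase, perhaps by a third to a half, though the evidence is thin. With outcomes hidden, pressing tends to fall mainly for loss cues. Go-to-avoid suffers and nogo-to-avoid improves, so bias can grow while overall accuracy rises.

For each block type, calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from the accuracies, then test the difference, adjusting for block number. Inspect all four conditions before explaining it. Students may feel less control, or simply press more cautiously while go-to-win stays near ceiling. Either could raise the score.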